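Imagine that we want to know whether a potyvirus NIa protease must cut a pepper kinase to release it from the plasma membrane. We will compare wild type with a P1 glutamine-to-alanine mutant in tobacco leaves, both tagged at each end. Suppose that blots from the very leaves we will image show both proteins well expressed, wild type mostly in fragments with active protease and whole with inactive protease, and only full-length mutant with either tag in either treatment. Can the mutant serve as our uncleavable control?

Yes, it can. Let us go through why, because the name of the mutation would not be enough.

There are substrates for which alanine at P1 fails. Arabidopsis EML2 expressed in leaves is the example to remember. Its mutant is still cleaved into pieces of about wild-type size, and anyone who assumed it was resistant might conclude that an effect needs no cleavage when it really does. When you see such pieces, and see them only with active protease, the first thing to try is alanine at P2 as well as P1, and then you test again.

Now read our supposed blots in order. Start with wild type. Most of it is cut, so the enzyme is working well and the mutant faces a real challenge. Move to the inactive enzyme. The fragments are absent, which ties them to protease activity. Then examine the mutant at the positions where those fragments would run. There is nothing there, although the protein is well expressed. That absence is the deciding fact, and it tells us much more than a healthy full-length band would.

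Could we be missing a product that barely accumulates? That is why it matters that both ends are tagged, and neither tag reveals one. Could the mutant behave differently under our imaging conditions? These extracts come from the leaves we will image.

You may hear that a valine at P5 could let the cut slip one residue upstream. That is one possible account of EML2, and continued cutting at the original bond is another. Either would produce fragments, so neither gives us grounds to redesign a mutant that produces none.

We therefore keep the single substitution. We image both kinases with active and inactive protease, measure how much signal leaves the membrane, and compare them as planned.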